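The Congo red assay is supposed to tell you how much polysaccharide bacteria make. You spin down the culture and see how much dye has left the liquid. But the antibiotic gentamicin can drag dye down too. Whenever two routes lead to one reading, crediting only one makes it look too large.

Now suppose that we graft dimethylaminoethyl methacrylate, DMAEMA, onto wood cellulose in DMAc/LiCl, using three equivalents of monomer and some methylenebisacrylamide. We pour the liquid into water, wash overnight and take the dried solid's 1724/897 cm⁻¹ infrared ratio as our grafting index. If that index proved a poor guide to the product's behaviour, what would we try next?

Ask whether there's a second route into that solid, because anything arriving by it will swell our number. There is. Methylenebisacrylamide crosslinks PDMAEMA into microgel, which comes down with the cellulose much as precipitated dye comes down with cells. Our index can be over ten times too high, and longer washing won't dissolve a network.

The microbiologist can omit gentamicin. If we omit the crosslinker, we're studying another reaction. So we exploit the particles' size, about thirty micrometres, and act before adding water. Take fresh mixture, dilute it fivefold with DMAc/LiCl, and spin for ten minutes at 1,450 × g. Filter through a 10–16 µm sinter, and then precipitate, wash and measure what passed through.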